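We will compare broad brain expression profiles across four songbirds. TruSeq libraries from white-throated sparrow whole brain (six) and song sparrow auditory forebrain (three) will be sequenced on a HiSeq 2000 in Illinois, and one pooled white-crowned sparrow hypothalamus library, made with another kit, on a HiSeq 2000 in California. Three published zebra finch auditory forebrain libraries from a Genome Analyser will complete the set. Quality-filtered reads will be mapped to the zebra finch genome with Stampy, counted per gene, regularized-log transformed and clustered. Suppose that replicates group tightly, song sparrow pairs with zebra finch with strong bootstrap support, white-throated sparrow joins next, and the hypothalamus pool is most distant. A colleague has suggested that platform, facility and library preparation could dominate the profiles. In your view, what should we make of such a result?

I'd first ask what tree processing would produce if it dominated. The song sparrow and white-throated sparrow libraries share a kit, instrument type and facility, so they should pair, leaving the Genome Analyser zebra finch libraries apart. Instead, song sparrow pairs with zebra finch, across platforms and studies, and what those two share is auditory forebrain. Technical effects surely exist, but they would have to outweigh the tissue signal to support the colleague's reading, and here they evidently don't. Tight replicates alone wouldn't tell me that, since each group also shares its processing.

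Could mapping to the zebra finch genome create the pairing? Reads from all three sparrows face a similar mismatch penalty, which Stampy's tolerance of divergence reduces. Any remaining bias should draw the sparrows together, as should their close kinship, so it also works against the observed result.

I'm less sure about the hypothalamus pool. Its distinctive cell types make it a natural outlier, while whole brain contains much forebrain and should sit nearer. But it is one library with its own kit and facility, so I can't divide its distance between biology and processing. That limits what its branch length means without affecting the informative pairing.

I would read the result as good evidence that brain region shapes these broad profiles more than platform, facility or relatedness does. Processing is unlikely to dominate. The hypothalamus position fits that reading without independently proving it, and I wouldn't use the tree as a phylogeny or attribute individual gene differences to species.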